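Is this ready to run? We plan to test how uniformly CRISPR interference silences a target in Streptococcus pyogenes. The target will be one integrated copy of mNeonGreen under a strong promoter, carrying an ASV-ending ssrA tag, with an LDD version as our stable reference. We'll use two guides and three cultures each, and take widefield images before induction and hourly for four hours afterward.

**Best answer:** You have given two parts their jobs, one responsive and one stable, on the strength of their behaviour in another organism. Such labels describe a protein and its host together. After a move, the responsive part may be too scarce to see, and the supposedly fixed reference may drift.

Both happen in S. pyogenes. Single-copy mNeonGreen with ASV is almost invisible by widefield, for reasons not understood, so cells escaping silencing would look much like silenced ones. You could report uniform knockdown without having been able to see anything else. Meanwhile, LDD loses about half its signal within three hours of a translation block.

Reassign the strains before running it. Make LDD, on the species' own full tag, your working reporter, since it stays visible and fades on the timescale you need. Use untagged mNeonGreen as the stable reference, and add a promoterless strain at the same locus. Confirm that uninduced LDD cells clearly exceed that background. Then look for progressive dimming against a non-targeting guide, remembering that continued growth will dilute the reporter as well.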